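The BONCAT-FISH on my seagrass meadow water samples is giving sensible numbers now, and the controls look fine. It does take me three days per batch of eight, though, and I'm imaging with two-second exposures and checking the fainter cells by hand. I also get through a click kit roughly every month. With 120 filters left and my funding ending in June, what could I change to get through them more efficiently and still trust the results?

I'd keep the chemistry that works and run bigger batches first. At eight per batch you have 45 working days left, while 24 per batch could bring that nearer 20 to 25, depending on imaging.

1. Process small filter sectors together. Label them in pencil, group them by probe, and freeze the remainder as insurance. Image one batch during the next one's incubations.
2. Use less cocktail. Around 20 to 30 µl covers a small sector under a coverslip in a humid chamber. Homemade copper, THPTA, ascorbate and dye azide is cheaper, but only worth validating if kit costs are limiting.
3. Make faint cells quicker to image. Two seconds is reasonable for weak signals, but check the lamp and filter set, then try 2 × 2 binning if small cells remain resolved. If you embed in agarose before clicking, try embedding afterwards, which lowers background and may save hand-checking. Picolyl azide clicks more efficiently than standard azide and can brighten a weak signal. Either change may raise your percentage positive, so adopt it only if results stay comparable with your finished filters.
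4. Automate scoring in Fiji or CellProfiler. Segment on DAPI, set thresholds from each batch's negative controls, such as their 99th percentile, and hand-check a random tenth of the fields.
5. Cap the counting. About 400 cells gives a proportion to within five percentage points, although rare FISH groups need their own quota.

Before switching, compare both workflows on spare sectors from six finished filters, including faint ones, and check cell retention and FISH signal too. Then mix sites and dates across batches, include one reference sample throughout, and run your essential comparisons first.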